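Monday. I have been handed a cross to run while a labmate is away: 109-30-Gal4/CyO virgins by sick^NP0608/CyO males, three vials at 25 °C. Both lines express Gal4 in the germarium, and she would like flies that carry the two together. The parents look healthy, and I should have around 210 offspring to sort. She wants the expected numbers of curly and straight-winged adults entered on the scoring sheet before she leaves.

The natural first move is a Punnett square: drop CyO/CyO and write 140 curly, 70 straight. But that only works if the two unbalanced chromosomes complement, so I need to ask where the driver sits. 109-30-Gal4 is in *sickie*, the same gene as NP0608, and it fails to complement that lethal allele. I must count it as a *sick* mutant. The healthy parents tell me nothing, since CyO gives each a working copy.

My entry will therefore be essentially all curly and about zero straight. I won't add vials to chase a class that dies.

I will still score everything, because the reported result has no counts behind it and there could be escapers. If none of 210 is straight, my approximate 95% upper limit is 3/210, or 1.4%. That would not tell me when they die, or how other alleles behave.

I should tell her today. If she wants to compare expression, I can cross each line separately to UAS-GFP and image the two sets of ovaries side by side.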